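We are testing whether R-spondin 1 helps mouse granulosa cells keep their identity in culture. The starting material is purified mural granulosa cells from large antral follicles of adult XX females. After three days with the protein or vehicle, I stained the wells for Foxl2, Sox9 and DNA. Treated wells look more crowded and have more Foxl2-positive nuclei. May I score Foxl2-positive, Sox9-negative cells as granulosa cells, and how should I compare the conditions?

A quick comparison of positive nuclei per field would confuse having more cells with retaining identity better, so express the count as a fraction of all nuclei. Your scoring rule itself is fine.

That rule becomes unreliable in fetal XY gonads undergoing sex reversal with raised WNT signalling. There, supporting-like cells normally found near the rete can expand and express Foxl2, so a granulosa count needs Pax8 staining and transcriptome confirmation. You are also stimulating WNT, but you began with purified cells from adult antral follicles. The fetal population that causes the confusion was never put into your wells.

Go ahead with the stains you have. Set thresholds from negative controls, choose fields at fixed positions, and score them blind to treatment. For each well, calculate 100 × Foxl2-positive, Sox9-negative nuclei / all intact nuclei, and list any Sox9-positive cells separately. Average replicate wells within each independent cell preparation, then compare treatment with vehicle across preparations. Report cell density alongside the percentage so that readers can see both effects.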